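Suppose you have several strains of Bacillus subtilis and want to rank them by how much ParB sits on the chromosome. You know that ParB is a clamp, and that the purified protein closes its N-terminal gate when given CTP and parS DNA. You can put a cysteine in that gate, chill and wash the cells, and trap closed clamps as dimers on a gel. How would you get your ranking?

Measure where the protein is, using ChIP-qPCR on ParB that hydrolyzes CTP normally. Use anti-ParB serum on untagged protein, amplify parS, flanking DNA and a distant locus, and cross-check by imaging foci. That gives you local enrichment. If you want totals, check peak widths by ChIP-seq first.

Why pass up the gel? In chilled cells, hydrolysis keeps closed clamps rare, so wild-type ParB barely cross-links although it is plainly concentrated at parS. Perhaps much of it sits there with an open gate, or perhaps the gates reopen as we chill and wash. We don't know which.

Now, you will want to block hydrolysis. You do get a strong dimer, but most of it remains when the strong parS sites are gone. Those mutants also make fainter foci, so the gel puts them above wild type while localization puts them below.

In any system, test cross-linking with and without parS, and against ChIP, before you call it loading. For these strains, take your ranking from ChIP and imaging.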